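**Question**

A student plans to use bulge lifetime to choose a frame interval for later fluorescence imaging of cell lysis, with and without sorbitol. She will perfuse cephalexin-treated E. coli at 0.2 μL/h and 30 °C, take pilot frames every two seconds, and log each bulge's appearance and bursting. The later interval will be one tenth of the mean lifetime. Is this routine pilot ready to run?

**Model answer**

The pilot subjects an attached structure to force, but records nothing about the attachment. Objects that break loose can then be counted with those that undergo the intended process. Similarly, holes torn in gelatin by cancer cells, probably through stronger pulling, can be scored as digestion.

Here flow can detach bulges, which escape the growth that causes rupture and so persist. They probably contribute to the longer lifetimes possible under gentle perfusion. A few long survivors would raise the mean, and she could choose frames too far apart to resolve lysis.

The scoring therefore needs changing first. She should follow each bulge's connection, record detachment as a distinct outcome, and report lifetimes with and without detached bulges. The interval should be short enough for the quickly rupturing attached ones. Any effect of sorbitol should be judged against perfusion without it, matched for device, rate, drug and switch, and not against pads.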